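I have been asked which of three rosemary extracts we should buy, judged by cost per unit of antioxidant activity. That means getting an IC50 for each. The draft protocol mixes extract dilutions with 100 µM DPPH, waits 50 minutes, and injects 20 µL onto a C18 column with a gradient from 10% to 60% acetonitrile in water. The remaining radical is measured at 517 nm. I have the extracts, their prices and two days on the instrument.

The usual approach is to borrow the plate-reader concentration, as this draft does, but a water-rich gradient itself reduces the radical to DPPH-H. At 100 µM I may have no control peak, and even 1 mM can vanish. Partial loss would exaggerate inhibition and distort my cost figures. So I must settle the concentration first.

1. I will keep acid out of the eluent, since acetic acid can add peaks and spoil the separation of the two forms.
2. I will inject methanolic DPPH alone at 0.5, 1, 1.5, 2, 2.5 and 3 mM, with our exact gradient and injection volume.
3. I will integrate the radical at 517 nm and the earlier DPPH-H peak at 330 nm, then plot the radical/DPPH-H area ratio against concentration.
4. I will work above the point where the ratio levels off, after ruling out detector saturation. I expect to need about 2.5 mM, but that guidance rests on one column, so my own plot decides.
5. For 2.5 mM, I will mix five volumes of 3 mM DPPH with one volume of extract, or solvent for the control, and wait 50 minutes. The extract dilutions must be scaled up to bracket half inhibition.
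6. I will run inactive flavone, for which mixing should change neither its peak nor the radical peak. If time allows, I will also check that a 30% acetonitrile start gives similar inhibition.
7. I will calculate inhibition as 100 × (control area − sample area)/control area. A fixed loss L at concentration C inflates this by C/(C − L), so I will inspect the calibration intercept however good R² looks. For the IC50 values, I will convert areas to concentrations first and stay within the calibrated range.

Only then can I multiply each IC50, as a mass concentration, by price per gram and recommend the lowest.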